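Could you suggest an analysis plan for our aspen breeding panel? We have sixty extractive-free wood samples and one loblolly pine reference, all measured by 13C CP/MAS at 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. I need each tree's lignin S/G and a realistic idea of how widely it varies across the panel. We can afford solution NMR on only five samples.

Fit all sixty spectra with one shared peak model in which only the amplitudes can change. Subtracting scaled pine would give a passable ranking, but about half the ratio and too narrow a spread. Pine's shoulder near 153 ppm probably strips out some of the aspen's S signal.

Build the model with S at 153 ppm, G at 148.5 and 146.5 ppm, and any overlapping neighbors. Begin with 90% Gaussian pseudo-Voigt lines, ideally taking positions and widths from two-dimensional carbon spectra of enriched wood. Tune it on one typical aspen, allowing about 0.1 ppm of movement and slight width and shape adjustments, and then lock it. For each tree, divide the S area by the sum of both G areas.

Run the procedure about seven times with fresh starting values, stepping from 90% to 10% Gaussian. Quote the mean, with the standard deviation as a measure of fitting sensitivity.

This has not worked equally well in every lab. Check residuals at both extremes, and spend your five solution measurements on HSQC of trees spanning the range.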